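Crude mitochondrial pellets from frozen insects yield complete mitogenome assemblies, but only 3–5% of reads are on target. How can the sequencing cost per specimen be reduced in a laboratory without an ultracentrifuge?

The cheapest fix is usually to multiplex more specimens and spend less per library. At 3% on target, 100× coverage of a 16 kb mitogenome takes only about 55 Mb, or 180,000 pairs of 150-base reads. At that depth, library preparation often costs more than the reads, so extra purity saves little. I'd work in this order:

1. Subsample existing reads to 30×, 50× and 100× and reassemble. Take the lowest depth that recovers the whole molecule, then double it to allow for uneven pooling.
2. Put 96 or more libraries with unique dual indexes on a shared high-output lane. A hundred specimens need only about 5 to 10 Gb. Balance the pool by mitochondrial qPCR so that weak samples don't need rerunning.
3. Run library reactions at half or quarter volume, checking a few known specimens first. Keep PCR cycles low, since the AT-rich control region drops out first.
4. For distantly related species, combine 10 to 20 extracts in one library and identify the assemblies by their COI barcodes. Keep conspecifics and close relatives apart because they can form chimeras.

If reads still dominate the bill, an intermediate spin is nearly free and can remove nuclear DNA that survives slow clearing. Spin the cleared homogenate at about 6,000 × g, then collect mitochondria from its supernatant at 13,000 × g, each for 10 minutes at 4 °C. The best intermediate force may vary by species, so try 2,000 to 8,000 × g and check both pellets by mitochondrial and nuclear qPCR.

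You can also try rolling circle amplification with phi29 polymerase and exonuclease-resistant primers to conserved mitochondrial sites. Digesting linear DNA first with exonuclease V can improve enrichment, but also destroys any mtDNA broken during storage or extraction. Compare treated and untreated aliquots by mitochondrial and nuclear qPCR, looking at copies recovered as well as the ratio. Amplification makes coverage uneven, so avoid it when measuring heteroplasmy.

For degraded material or hundreds of specimens, hybridization capture of pooled libraries is more dependable and spreads the bait cost. For many individuals of a few species, two or three overlapping long-range PCRs are usually cheaper.

DNase treatment is risky because frozen mitochondria often leak. Also try sequencing a few total DNA extracts. If they reach 0.5 to 1%, the extra reads may cost less than the labour of isolation.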